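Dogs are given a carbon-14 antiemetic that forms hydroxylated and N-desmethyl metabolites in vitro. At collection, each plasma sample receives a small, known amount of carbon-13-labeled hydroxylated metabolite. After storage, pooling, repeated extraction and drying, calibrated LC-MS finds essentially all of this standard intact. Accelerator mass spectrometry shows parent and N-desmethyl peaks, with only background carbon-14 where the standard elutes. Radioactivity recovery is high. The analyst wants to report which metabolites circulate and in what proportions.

Question 1. Under what conditions can a circulating metabolite be missing from a profile despite high recovery?

Answer. This happens when the metabolite decomposes during preparation and its product retains the label. For example, an N-hydroxymethyl compound can release formaldehyde and become the N-desmethyl compound. Since that product is expected anyway, nothing looks wrong. The precursor is undercounted and the product is overcounted by the amount converted. When stability is unknown, the analyst should examine freshly thawed, minimally processed plasma by LC-MS before interpreting the gap.

Question 2. Could that explain the empty position in these dogs' profile?

Answer. No. The carbon-13 standard behaves chemically like the metabolite, and it was in the same plasma from collection through storage, extraction and drying. Conditions that destroyed the dogs' own metabolite would also have destroyed the standard, yet it came through intact. Radioactivity recovery shows only that the label was retained, whereas this result shows that the molecule survived. The missing peak can therefore be read at face value, without a second analysis of fresh plasma.

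Question 3. How should the analyst calculate and report the results?

Answer. The ordinary procedure applies. First, subtract background from each fraction. Second, assign the peaks using retention times and LC-MS fragmentation. Third, sum the carbon-14 within each peak, divide by the total across the profile, and multiply by 100. Fourth, establish the detection limit at the standard's retention time from the background variability and the amount of plasma analyzed. Finally, report parent and N-desmethyl at their measured percentages, and report the hydroxylated metabolite as below that limit in the pool, mentioning the standard's survival. This conclusion concerns its level in plasma and does not imply that dogs never form it.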